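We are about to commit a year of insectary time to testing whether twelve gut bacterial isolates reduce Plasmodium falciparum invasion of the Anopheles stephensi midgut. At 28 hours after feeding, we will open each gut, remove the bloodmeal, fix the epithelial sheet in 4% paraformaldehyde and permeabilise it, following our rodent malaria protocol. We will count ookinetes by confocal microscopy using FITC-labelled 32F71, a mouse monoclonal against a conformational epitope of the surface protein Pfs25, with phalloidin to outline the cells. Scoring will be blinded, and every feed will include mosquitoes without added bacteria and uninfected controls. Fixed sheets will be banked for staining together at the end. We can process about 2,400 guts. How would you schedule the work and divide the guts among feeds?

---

Spread over twelve isolates and controls, 2,400 guts gives me roughly 120 per isolate. Infection intensity varies greatly between gametocyte cultures, so I need several independent feeds for each. But what could make all that replication worthless?

Sampling at 28 hours falls within the P. falciparum invasion window as I know it, so I can keep that time. Leftover bloodmeal parasites could inflate counts, but washing and confocal depth against phalloidin should distinguish them. Autofluorescence is covered by the uninfected guts.

The antibody bothers me more. The fixation comes from a rodent parasite protocol, and nothing here shows that this particular epitope survives it. Pfs25 is held in shape by disulphides, which formaldehyde does not reduce, so binding may be fine. However, formaldehyde modifies lysines and crosslinks surface proteins, and a monoclonal has only one site to lose. Direct FITC labelling leaves little signal to spare, and months of storage could erode it further. I don't know that this will happen, but staining at the end means discovering it after twelve months and every gut. Uninfected controls would look perfect either way.

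I would therefore spend the first month and 120 guts on a staining trial from a well-infected feed. Some sheets would be stained live and then fixed, and their siblings fixed and permeabilised first, exactly as planned. Comparable counts at the luminal surface, together with clear parasites deeper in the fixed sheets, would clear the protocol. If only live staining works, I would change fixative or antibody before proceeding, since live staining could miss intracellular ookinetes.

That leaves 24 feeds of 95 guts, each with three isolates at 20 guts apiece, 30 without added bacteria and five uninfected. Rotating the combinations gives every isolate six feeds and 120 guts, compared within feed. At perhaps four minutes per gut, three people interleaving groups would finish in about two hours. I'm fairly confident this would reveal large reductions, though modest ones may escape.

I'll schedule those feeds over ten months, starting only once the stain passes, and image each batch within its week instead of banking it.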